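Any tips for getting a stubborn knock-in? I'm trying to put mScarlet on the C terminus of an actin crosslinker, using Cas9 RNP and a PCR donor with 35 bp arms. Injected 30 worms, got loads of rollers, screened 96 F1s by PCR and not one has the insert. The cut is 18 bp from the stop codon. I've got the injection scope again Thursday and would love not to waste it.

My best bet is the 18 bp between the cut and the insertion site, especially if your donor leaves that stretch unchanged. Repair can then finish within the matching sequence without ever copying mScarlet. If the cut is in coding sequence, reorder that primer with silent changes across the gap, and put the full 35 bp arm beyond the cut. If it is in the 3' UTR, start the downstream arm at the cut and mutate or omit the intervening bases. Either way, destroy the PAM or seed so the edit can't be recut.

Next is a weak guide, since rollers only show that the injection and marker worked. Before Thursday, amplify across the cut from a dozen existing lysates and Sanger sequence them. Mixed traces starting at the cut mean the guide works and the donor needs attention. Clean traces throughout mean you need another guide. I'd order one now with the primers, closer to the stop if possible.

The donor preparation also matters. Purify it, use about 25 ng/µl final, and melt it just before adding it to the preassembled RNP by heating to 95°C and cooling stepwise to 4°C. This can substantially improve long insertions.

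You may also be picking the wrong F1s. Choose the two or three plates with the most rollers and screen their nonrolling siblings too, particularly if your marker is the rol-6 plasmid. Use one primer inside mScarlet and one outside the arm, because with flanking primers the short wild-type product can hide a heterozygous insert. If you only used flanking primers, rerun your 96 lysates and check the plates for red fluorescence, as you may already have it.

If Thursday fails despite good cutting, move to a plasmid donor with 500 to 700 bp arms and a self-excising selection cassette, which lets hygromycin find the rare events for you.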